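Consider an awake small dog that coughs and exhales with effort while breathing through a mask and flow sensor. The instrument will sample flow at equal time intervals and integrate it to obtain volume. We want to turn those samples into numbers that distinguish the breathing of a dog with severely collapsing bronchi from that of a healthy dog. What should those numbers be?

Let Q be expiratory flow. A sample lasting Δt occupies a width Δt on a time axis, but a width QΔt on a volume axis. As Q approaches zero, even a long interval shrinks to almost nothing on a flow-volume loop.

Small dogs with severe bronchomalacia and expiratory effort produce just such an interval. They exhale rapidly, then stay at low flow for some three quarters of expiration, and their loops show no scooping or flattening. A useful index must therefore preserve time.

Let T be expiratory duration, and let t₂₅ be the time after expiration begins at which flow falls back below 25% of peak. The low-flow fraction is F = (T − t₂₅)/T, which grows with the tail.

Now define remaining volume as V(t) = VT − ∫₀ᵗ Q dt, where VT is tidal volume. Its normalized area is A = 100 × ∫₀ᵀ V dt/(VT × T). Constant flow draws a triangle and gives 50%. Early emptying leaves V near zero for longer and lowers A.

Calculate F and A over 5–10 repeatable breaths, report them beside the loop, and use bronchoscopy for the diagnosis.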